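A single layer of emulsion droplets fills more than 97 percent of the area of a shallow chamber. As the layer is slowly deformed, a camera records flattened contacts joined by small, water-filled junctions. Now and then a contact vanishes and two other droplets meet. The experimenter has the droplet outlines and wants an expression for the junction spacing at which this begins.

Let φ be the packing fraction and ρ the number of droplets per area. Each droplet accounts for a water area (1−φ)/ρ, shared between two junctions on average. Junction size scales as the square root of that area, so a threshold set by junction size takes the form ℓ = α√((1−φ)/ρ). For ordered, identical droplets, the junctions touch at α ≈ 2.0.

Using that value assumes that contacts shrink smoothly to nothing. Yet slow shear controls only the average deformation. An individual contact, even a non-adhesive one, can collapse with roughly one junction width still flat. Adding that width to the touching distance roughly doubles ℓ, so the uncorrected rule predicts exchanges too late.

The extra length is empirical and rests on one emulsion system, so measure it. Follow many contacts, record junction center separation when rapid collapse begins, and measure φ at the equatorial plane in each movie. Then calculate α = ℓ√(ρ/(1−φ)). Repeat at different frame rates and shear rates to see whether the value holds.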